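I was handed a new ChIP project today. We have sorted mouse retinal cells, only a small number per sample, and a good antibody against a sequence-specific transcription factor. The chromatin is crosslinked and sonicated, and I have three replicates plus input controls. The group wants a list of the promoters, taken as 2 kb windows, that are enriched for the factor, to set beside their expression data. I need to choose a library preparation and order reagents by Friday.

Most people with so few cells would reach for on-bead Tn5 tagmentation and call peaks from coverage. Is there any reason for me not to?

I know when that choice goes wrong. If a site is to be located from strand-specific 5′ ends, forward ends need to fall to its left and reverse ends to its right. Sonicated ends do that. Tagmentation puts both kinds on both sides and can favor longer fragments, spreading signal over hundreds of bases. For that sort of job I would purify the DNA and ligate adapters.

But my unit here is a 2 kb promoter window. I will count fragments regardless of strand, and a spread of a few hundred bases is small on that scale. Nothing I report depends on pairing strands or choosing between neighboring motifs, while saving material matters a good deal.

So I will order the Tn5. I will tagment on the beads, wash, reverse the crosslinks, amplify and sequence. Then I will call enriched regions against input and list the promoters supported across replicates.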